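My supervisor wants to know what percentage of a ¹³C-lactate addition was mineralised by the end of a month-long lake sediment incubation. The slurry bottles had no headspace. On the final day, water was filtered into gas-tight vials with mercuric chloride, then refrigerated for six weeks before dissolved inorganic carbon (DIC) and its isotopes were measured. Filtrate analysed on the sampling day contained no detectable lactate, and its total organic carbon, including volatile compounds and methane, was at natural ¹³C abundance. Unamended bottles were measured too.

Could those vials have gained label in the refrigerator? It happens when cells withstand the mercury and respire labelled organic matter sealed in with them. The absence of lactate would not settle this alone, since labelled acetate or biomass could serve just as well. But the sediment was filtered out, and the filtrate's whole organic pool showed no enrichment on the day of sampling. Any survivors had no labelled food, so I can take the measured excess as it stands.

For each bottle, I will subtract the unamended ¹³C atom fraction from the sample's and multiply by the DIC concentration. Multiplying again by the bottle's water volume gives the amount of added label recovered as DIC. There is no headspace to correct for.

I will divide that by the amount of ¹³C supplied, which is moles of lactate times labelled carbons per molecule, and multiply by 100. My supervisor will get the mean and spread across bottles, described as the percentage recovered as DIC after one month.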